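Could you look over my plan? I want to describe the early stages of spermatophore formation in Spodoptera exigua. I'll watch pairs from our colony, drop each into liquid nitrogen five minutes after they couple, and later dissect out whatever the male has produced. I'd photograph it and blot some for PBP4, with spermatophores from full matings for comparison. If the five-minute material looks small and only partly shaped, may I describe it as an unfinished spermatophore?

Yes, you may. There is a case in which stopping a mating at five minutes doesn't leave an unfinished spermatophore. If you remove an S. exigua female at that point and leave the male alive, he goes on to complete it outside her, and anything collected afterwards would misrepresent the five-minute stage. Your pairs go straight into liquid nitrogen. A frozen male can't produce anything further, so what you recover is what he had made by then.

Here is how I would run it.

1. Watch the pairs continuously and give each its own timer, started at coupling. Your description depends on knowing the age of the material.
2. At five minutes, freeze the pair together, still coupled. Have the nitrogen beside the cages so that there is no wait during which he could continue.
3. Store the pairs frozen, and keep them cold while dissecting. Examine the tracts of both partners, and record where the material lies before lifting it out.
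4. Photograph it with a scale bar. Use separate pairs for the blots, so that those samples needn't sit thawed under the microscope.
5. For the finished stage, let other pairs mate to the end, freeze the females, and dissect them in the same way. Note the interval from coupling to freezing, because protein cleavage progresses with time.
6. Prepare accessory glands from virgin males as your reference for PBP4 before transfer.
7. Extract all three sample types identically and run them on one blot. Read the five-minute lane as a snapshot of that moment, and judge any cleavage against the gland lane.

You have no need to separate the moths or wait for the males, since that would lose the stage you want to see. Freeze them as planned and report the material as a spermatophore still being formed.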